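Bubbles trapped in a pea protein suspension thickened with calcium grow when it is set by heat and shrink when it is set by pressure. The heated gel can then crush more easily, probably because of its voids, and be blamed for a weak protein network.

Children recall answers to long sums poorly, possibly because subtotals interfere. In lists with a fixed mix of lengths, the easier answers tend to wait longest for recall, so delay appears less harmful than it is.

The mechanisms are unrelated, but each comparison carries an unmatched variable that moves the measurement.

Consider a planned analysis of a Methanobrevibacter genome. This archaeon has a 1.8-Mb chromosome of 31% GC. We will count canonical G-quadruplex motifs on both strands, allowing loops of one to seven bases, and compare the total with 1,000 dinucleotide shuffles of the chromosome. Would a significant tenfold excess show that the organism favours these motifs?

The unmatched variable here is how guanine is distributed. Motif count corresponds to hardness or recall, and G-rich patches to voids or sum length. Patches raise the chance count steeply, and only the real chromosome keeps them, so any error would favour enrichment.

In low-GC bacteria, patches of a kilobase or more often account for the entire excess. For an archaeon this is a suspicion to test. Excluding the motifs, measure runs of three or more guanines in 200-bp bins out to 1 kb. Density above the genome average would show that the original null is inadequate. Then repeat the 1,000 dinucleotide shuffles within 1-kb windows, rejoined in order. Claim enrichment only if the excess survives, and reserve any claim of selection for a comparison with close relatives.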